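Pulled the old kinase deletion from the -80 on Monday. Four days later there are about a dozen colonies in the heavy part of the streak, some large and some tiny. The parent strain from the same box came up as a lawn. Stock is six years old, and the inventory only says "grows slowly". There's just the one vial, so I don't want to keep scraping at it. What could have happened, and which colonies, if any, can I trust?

Most likely the mutant survived freezing poorly, and you're seeing a mixture of the original slow grower and faster suppressors. The healthy parent argues against a freezer failure, though this vial could have been frozen from an old culture or thawed during earlier use. The tiny colonies are the better bet, but trust none until tested.

- Large colonies may carry suppressors, or be wild type or contaminants. Suppressors still pass the deletion PCR, so that alone can't clear them.
- Tiny colonies fit the inventory note, but could be petites, which won't grow on glycerol. Some deletions cause respiratory failure themselves, so check your gene's SGD entry.
- The plate may be underestimating survival. Some kinase mutants, especially in the cell wall integrity pathway, need osmotic support or a lower temperature.

Leave the vial alone for now and give the plate another three or four days, since the true mutant may still be coming up. Restreak every colony on YPD beside the parent, and patch onto the marker selection and glycerol. Look at the cells under the microscope, then PCR for a deletion junction and loss of the ORF. Keep isolates that have the deletion, grow uniformly slowly and show any published phenotype, and promptly freeze two or three vials of each in 15% glycerol.

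The decisive test is to add the gene back on a CEN plasmid, which should restore normal growth, and backcross to look for suppressors. In tetrads, slow growth should follow the marker 2:2, while marked spores of two distinct sizes suggest a second mutation.

If nothing passes, take one chip from the vial on dry ice and recover it at 25°C on nonselective YPD with 1 M sorbitol. Spread part of the same chip on synthetic complete, since the occasional sick mutant grows better there than on rich medium, though yours may not. If you only have suppressed isolates, or the strain is central to a paper, remake the deletion in a diploid and dissect fresh haploids. That takes two to three weeks and removes the uncertain history.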